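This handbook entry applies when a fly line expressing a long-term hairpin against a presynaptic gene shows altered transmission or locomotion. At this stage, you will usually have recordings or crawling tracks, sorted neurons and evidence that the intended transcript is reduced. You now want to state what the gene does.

1. **Assay functional partners alongside the target.** They can fall almost as far as under direct knockdown, and off-target predictions miss this. For Rbp, prioritize unc-13, then cac and Rim.
2. For firing or behavior, add Shaker, Shab, Hk, qvr and SKIP, since excitability may compensate. Include para to reveal general decline.
3. Match driver, transgenes and insertion site, preferably using a non-targeting hairpin. Measure reporter and Dicer-2, which can vary independently. Benchmark against direct partner knockdown.
4. Calculate E^(control Ct − knockdown Ct), where E is amplification per cycle. Divide by the stable references' geometric mean to correct for input.
5. Replicate sufficiently to resolve 30–50% losses. Nonsignificance proves little, so claim preservation only when confidence intervals exclude meaningful decreases.
6. Confirm losses at the synapse by summing staining within Brp-marked active zones, and report a combined perturbation.
7. Test coupling with a non-overlapping hairpin, and contribution by restoring the partner. Existing evidence is limited to larval motor neurons and establishes no mechanism.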